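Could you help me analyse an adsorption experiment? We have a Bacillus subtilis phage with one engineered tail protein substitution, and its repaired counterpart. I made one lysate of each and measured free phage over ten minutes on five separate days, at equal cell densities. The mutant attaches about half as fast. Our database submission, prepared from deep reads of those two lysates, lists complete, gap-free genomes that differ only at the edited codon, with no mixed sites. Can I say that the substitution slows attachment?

Yes, provided the difference holds up across days. A comparison like this can mislead when only the edited site has been verified, because plaque picking and passage may leave the two phages with different mutations elsewhere. Your submission already covers both entire genomes, comes from the very lysates you tested, and shows a single difference. You need no further sequencing or new constructs, so proceed with the ordinary analysis.

1. For each phage on each day, plot the natural logarithm of the fraction still free against time in minutes.
2. Fit the initial straight portion. The adsorption constant, in millilitres per minute, is minus the slope divided by the number of cells per millilitre.
3. Take the logarithm of each day's ratio of mutant to repaired constants. Calculate the mean and its 95% confidence interval, using a t distribution with four degrees of freedom, and transform back.

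If that interval lies below one, report that the substitution slows adsorption under your conditions. Cite the genome records as evidence that the pair is matched.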